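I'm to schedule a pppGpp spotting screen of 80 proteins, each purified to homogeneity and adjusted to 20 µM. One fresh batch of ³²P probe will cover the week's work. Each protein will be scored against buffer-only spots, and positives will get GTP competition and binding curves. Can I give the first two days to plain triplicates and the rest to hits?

Isotope decay comes to mind first, but a week costs under a third of the counts, and fraction bound is a ratio anyway.

Saving competition for positives does remind me of lysate screens, where a cutoff can permanently exclude real binders that fail to stand out. There, host GTP-binding proteins probably add background while overexpressed ones widen the plate's spread. Screening everything with and without 100 µM GTP can then uncover selective binders.

That needs other proteins to influence a candidate's score. Mine are pure and compared with buffer, so there is no host background, and a strong neighbour cannot move the threshold. GTP would have no such interference to remove.

The schedule stands. I'll run all 80 in triplicate without competitor, call positives against the buffer spots, and spend the remaining three days on their curves and GTP competition.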